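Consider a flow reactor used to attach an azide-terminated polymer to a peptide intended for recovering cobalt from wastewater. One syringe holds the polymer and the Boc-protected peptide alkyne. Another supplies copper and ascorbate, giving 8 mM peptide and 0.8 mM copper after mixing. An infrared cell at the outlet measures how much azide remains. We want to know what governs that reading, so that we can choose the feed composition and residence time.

The azide signal falls only as active copper turns over. If excess peptide P binds copper in an inactive complex with association constant K, the available fraction is approximately 1/(1 + K[P]). Boc blocks only amines, so K may stay large, leaving almost no catalyst and making longer residence nearly useless. A ligand that competes for copper while keeping it active can restore turnover. Therefore, premix the copper feed with equimolar 2,2′-bipyridine from the outset. This mechanism is inferred and laboratories' findings vary, so verify the benefit by comparing outlet conversion with and without ligand.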